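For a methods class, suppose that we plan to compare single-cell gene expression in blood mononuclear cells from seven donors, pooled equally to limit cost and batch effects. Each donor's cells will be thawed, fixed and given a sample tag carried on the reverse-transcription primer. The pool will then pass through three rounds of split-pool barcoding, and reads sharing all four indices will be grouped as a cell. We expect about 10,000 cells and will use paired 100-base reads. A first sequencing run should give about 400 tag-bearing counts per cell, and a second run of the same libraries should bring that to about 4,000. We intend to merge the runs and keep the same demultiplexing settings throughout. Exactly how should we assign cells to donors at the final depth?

Is this a hashing experiment that needs a classifier? I don't think so. The tag is on the reverse-transcription primer, so it labels the cDNA itself, and with the three split-pool barcodes it makes up the four indices. Every read grouped into a cell therefore has the same tag by construction. A tag-purity test on those groups would always pass, even for debris.

Could two donors' cells share a split-pool path? They could, through chance or clumping, but their tags still separate them. Keeping only the dominant tag on each path would discard real cells. Same-donor collisions stay hidden, but do not change the donor.

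What does the second run change? Depth rises by 4,000/400 = 10 times, while the molecules' tags and the per-read matching rules stay the same. Background is sampled more deeply too, however. Stray cDNA from one donor travelling with another donor's cell forms its own four-index group. At an illustrative 3% of that cell's counts, it grows from 400 × 0.03 = 12 to 4,000 × 0.03 = 120. A fixed cutoff of 100 would work in the first run yet admit a false cell after merging. That risk concerns which groups are cells, so it leaves the tag lookup intact.

How would I assign them, then? I would merge the reads, match each index to its whitelist with unchanged settings, and correct a single mismatch only where the match is unique. I would group by all four indices, collapse duplicate molecules across both runs, and assign each cell directly to the donor named by its tag, with no tag-fraction threshold.

My one precaution is to call cells from each donor's barcode-rank curve at the final depth, instead of carrying over an absolute count cutoff. I am confident that nearly all real cells will then receive the correct donor.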